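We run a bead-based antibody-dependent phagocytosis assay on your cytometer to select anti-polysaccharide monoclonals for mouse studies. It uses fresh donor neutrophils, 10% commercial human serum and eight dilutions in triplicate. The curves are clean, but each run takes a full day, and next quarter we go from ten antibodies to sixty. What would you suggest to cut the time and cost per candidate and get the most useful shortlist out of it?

I would screen all sixty at three concentrations in duplicate, using serum from your intended mouse strain. That takes you from 24 wells per antibody to six, or about five 96-well plates with controls. A wild-type human IgG1 that looks nearly inactive in human serum can still drive uptake in mouse serum and protect mice, so a human-only screen could discard useful candidates or overrate complement-enhancing Fc mutants.

Mouse serum can work at just 2.5% with human neutrophils. Raise it only if your positive control barely exceeds background. Keep it on ice and use it fresh or thawed once, since its complement is fragile. The species difference may not hold for your antibodies or beads, so first run your existing ten in both sera at 2.5%, and keep both in the screen if they disagree. Choose low, middle and near-plateau concentrations from those curves, and confirm that those points preserve the ranking.

Prepare one batch of beads, keep one lot of each serum, and put reference, isotype and no-antibody controls on every plate. Add one top-dose well per antibody with heat-inactivated serum (56°C, 30 minutes) to check complement dependence. Fix the cells for later acquisition, using a plate loader if available, and normalize to the reference within each serum, keeping raw values to compare sera. Differentiated HL-60 cells can replace donors if scheduling is the bottleneck, although they need about five days of differentiation and a bridging comparison.

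Take the best twelve or so into full curves with two donors and both sera, favoring antibodies active in both. Test them with mouse bone marrow neutrophils too, since human cells can rank antibodies differently.

Finally, confirm binding and opsonophagocytic killing with the live challenge strain, because bead uptake does not prove killing of encapsulated bacteria. Advance three to five, covering different epitopes where possible.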